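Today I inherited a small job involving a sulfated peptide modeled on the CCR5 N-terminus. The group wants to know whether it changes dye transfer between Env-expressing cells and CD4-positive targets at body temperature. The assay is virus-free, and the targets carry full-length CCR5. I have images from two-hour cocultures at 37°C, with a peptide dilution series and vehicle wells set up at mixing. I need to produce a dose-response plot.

Would these cells have needed a fusion-arrested preincubation with peptide? That matters when peptide substitutes for a deleted N-terminus, because the truncated receptor seems to engage slowly and only once peptide has bound. These targets have their own N-terminus, so there is no such step to wait for. Direct coculture answers the question. I will divide fused cells by fused cells plus unfused targets touching an effector, normalize each dose to vehicle, and plot the values against concentration with their replicate spread.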